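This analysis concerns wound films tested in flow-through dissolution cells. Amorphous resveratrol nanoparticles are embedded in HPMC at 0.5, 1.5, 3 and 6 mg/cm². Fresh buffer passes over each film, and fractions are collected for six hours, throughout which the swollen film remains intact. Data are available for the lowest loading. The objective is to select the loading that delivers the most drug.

For every loading, we will sum concentration × fraction volume and divide by film area. We will not fit a curve that can only rise or plateau with loading, because released mass may fall by half or more. Fresh buffer outside does not prevent precipitation within persistent gel. Evidence for that mechanism is indirect, so spent films will undergo assay and X-ray diffraction. If mass falls, we will retest the affected loadings in a faster-disintegrating matrix, such as hydroxypropyl starch. Plasticizer changes and additives useful at low loading are unlikely remedies and will be deferred.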